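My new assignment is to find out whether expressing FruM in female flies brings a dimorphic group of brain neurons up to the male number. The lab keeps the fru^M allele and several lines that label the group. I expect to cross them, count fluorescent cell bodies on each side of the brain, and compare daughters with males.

I need to choose the second fru allele deliberately. For unexplained reasons, fru^M gives females the whole male set of labeled Tk-GAL4 neurons over the fru^4-40 deficiency, but only part over wild type. My cells may differ, so I'll compare both genotypes with identically labeled males. I'll pick tools outside fru, since fru^FLP looks hypomorphic on limited evidence. If both groups match males, the simple cross will do for counts. If neither does, I'll examine labeling and doublesex. If only fru^M/+ is low, I'll test sufficiency over the deficiency.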